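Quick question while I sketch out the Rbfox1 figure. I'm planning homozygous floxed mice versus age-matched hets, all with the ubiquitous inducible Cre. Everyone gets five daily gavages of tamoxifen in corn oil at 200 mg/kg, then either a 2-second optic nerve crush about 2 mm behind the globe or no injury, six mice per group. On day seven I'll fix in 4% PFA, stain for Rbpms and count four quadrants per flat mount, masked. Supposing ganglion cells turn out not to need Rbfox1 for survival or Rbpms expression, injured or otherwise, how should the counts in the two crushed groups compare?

My first thought is the tamoxifen, because five doses at 200 mg/kg is a substantial exposure, and it could stress the retina, protect injured neurons or shift marker expression. But both genotypes get the same course, so any such effect should move them together. To create a difference, it would have to interact with Rbfox1 dosage, which is hard to square with the premise that these cells don't need Rbfox1. To hide the injury, it would have to kill most ganglion cells beforehand or protect them almost completely, and neither is likely. The uninjured groups would also reveal severe toxicity. Since everyone carries the Cre, its activation is matched too.

Next I wonder about deleting Rbfox1 throughout the body, since its loss in the brain can increase excitability and seizure susceptibility. Could sicker homozygotes end up with different counts indirectly? That would take illness severe enough to alter retinal survival or selectively remove animals from the study. I'd keep an eye on weight and behaviour, but over a short adult experiment I expect the direct axonal injury to dominate by a wide margin.

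I also consider that Rbpms staining can weaken in injured cells before they die, so the counts may slightly understate survival. That only distorts the comparison if the fading depends on genotype, and the supposition excludes that. Day seven also falls partway through the loss, so I wouldn't expect a floor that forces the groups together.

So I'd draw the two crushed groups at about the same height, with no difference beyond animal and crush variability. Both should sit well below their uninjured counterparts, at very roughly 40 to 60% of uninjured density if day seven is counted from the crush, with the exact level depending on crush severity. The two uninjured groups should match each other as well.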